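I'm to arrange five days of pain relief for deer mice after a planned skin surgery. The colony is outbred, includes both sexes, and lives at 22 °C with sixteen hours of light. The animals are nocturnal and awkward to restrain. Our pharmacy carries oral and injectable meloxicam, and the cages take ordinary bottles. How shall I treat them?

The bottle is tempting, but it would deliver medicine only while the animals choose to drink. Anything that drains quickly and is topped up for just part of the day will spend the remainder depleted.

That is what happens to meloxicam in C57BL/6J mice. They drink chiefly in the dark and clear half the drug every 2.3 hours, so daytime levels drop below the estimated therapeutic range even when intake is right. I don't know the half-life in deer mice, but sixteen hours is a long stretch to bridge. I could be recording continuous treatment without providing it.

I won't copy the 20 mg/kg/day recommendation, which over five days can injure the gut and seriously sicken laboratory mice, especially females. I'll ask our veterinarian about another drug or route, perhaps carprofen in water, and treat it as untested in this species. The pilot needs both sexes, with plasma drawn as the lights come on and as they go off, near the start and finish of treatment. I'll add stomach and small-intestine histology, confirm pain relief, and arrange separate cover for the operation.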